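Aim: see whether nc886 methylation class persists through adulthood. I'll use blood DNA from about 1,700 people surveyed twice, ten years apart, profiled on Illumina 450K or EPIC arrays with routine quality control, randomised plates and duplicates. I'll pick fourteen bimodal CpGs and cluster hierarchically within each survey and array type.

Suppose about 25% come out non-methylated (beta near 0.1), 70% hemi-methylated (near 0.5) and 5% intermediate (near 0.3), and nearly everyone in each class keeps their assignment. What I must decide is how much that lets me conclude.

The two large classes sit about 0.4 apart in beta, against typical technical scatter of a few hundredths, so their persistence is easy to read. Could the array have manufactured the intermediate class from people who belong in the other two? It would have to shift their readings by about 0.2 across fourteen CpGs, then do so again in the same people using blood drawn ten years later. Noise or a poor sample would not recur that way, randomised plates keep batch effects from following individuals, and duplicates would expose errors that large. A variant under a probe would recur, but would affect only a site or two. Since each survey is clustered separately, the agreement isn't built into the analysis either.

I can therefore treat the intermediate group as real, most simply a mixture of hemi-methylated and non-methylated cells. I conclude that nc886 methylation class in blood, including the intermediate class, is stable over ten years in nearly everyone across the adult ages sampled.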